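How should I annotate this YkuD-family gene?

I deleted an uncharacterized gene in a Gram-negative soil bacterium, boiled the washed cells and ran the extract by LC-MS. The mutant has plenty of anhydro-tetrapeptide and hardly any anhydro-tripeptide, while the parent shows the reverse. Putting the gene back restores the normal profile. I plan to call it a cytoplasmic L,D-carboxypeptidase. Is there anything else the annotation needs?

Best answer: Those fragments inherit their stems from the wall, where periplasmic L,D-transpeptidases generate tripeptides. Losing either enzyme could produce your shift, and either defect would complement.

First check your runs for UDP-MurNAc-tetrapeptide, which builds up when cytoplasmic trimming fails. Next, digest sacculi with muramidase. Loss of 3-3 cross-links and tripeptide stems points to a transpeptidase. Finally, delete the importer gene ampG in both strains and compare cells and supernatants. A cytoplasmic enzyme's effect on anhydro-tetrapeptide should disappear, whereas a persisting difference suggests action before import. Until then, leave reaction and compartment unassigned.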